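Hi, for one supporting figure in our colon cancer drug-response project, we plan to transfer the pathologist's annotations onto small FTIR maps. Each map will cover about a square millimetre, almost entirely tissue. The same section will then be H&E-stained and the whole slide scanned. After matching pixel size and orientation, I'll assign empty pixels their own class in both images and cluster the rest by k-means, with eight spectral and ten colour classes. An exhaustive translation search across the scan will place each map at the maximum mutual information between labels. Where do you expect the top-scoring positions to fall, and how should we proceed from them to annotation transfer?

Mutual information cannot exceed the entropy of either label image, so a window of blank glass scores zero and uniform tissue scores little. Your maps contain few empty pixels, which also limits any reward for matching empty to empty. Unequal class numbers are harmless, and using the same section should keep staining distortion small beside a millimetre field.

The larger issue is how well a wrong location can score. A map may contain thousands of pixels, but with crypts and stromal patches around 50 to 100 micrometres across, it holds perhaps only 100 to 400 independent patches. For eight by ten classes, chance mutual information is roughly 63 divided by twice that number, or 0.08 to 0.3 nats. A few square centimetres of section offer tens of thousands of distinct placements or more, and the best accidental match could reach about twice those values.

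The true match has a ceiling near two nats, but spectral and colour clusters divide tissue differently, so my guess is that it will score only a few tenths. Distinctive architecture may still win clearly. A map dominated by two or three broad compartments, however, could score better wherever a similarly shaped boundary crosses the window. That includes section edges and lumens, because mutual information rewards glass lining up with a spectral tissue class just as readily as a correct pairing.

I would therefore expect the top positions to favour varied tissue and strong boundaries, with a real risk that the maximum is misplaced. Restrict the search to the neighbourhood of each acquisition site, using stage coordinates or an overview image, and to windows that are almost entirely tissue. Then overlay the best few distinct peaks on an unclustered FTIR intensity image, and transfer annotations only where individual glands or vessels line up. For one supporting figure, that should be enough.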